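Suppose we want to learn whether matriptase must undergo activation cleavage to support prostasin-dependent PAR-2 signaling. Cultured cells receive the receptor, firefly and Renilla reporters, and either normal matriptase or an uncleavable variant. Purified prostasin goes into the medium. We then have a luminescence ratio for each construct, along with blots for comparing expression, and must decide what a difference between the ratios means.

Prostasin normally sits on the membrane, but here it is free in solution. Each reading reflects both the competence of matriptase and its ability to work with prostasin in that form.

As a rough model, write signal = background + C × E, where C is competence and E is productive engagement. Comparing background-subtracted signals isolates C only if E is equal for both constructs. Neither equal expression nor a responding wildtype establishes that. Indeed, uncleavable R614Q stays near background with soluble prostasin but roughly matches wildtype with coexpressed anchored prostasin. Its silence therefore cannot mean that C is zero.

It follows that we must restore engagement before judging competence. Cotransfect 100 ng each of full-length active prostasin, matriptase, HAI-1 and PAR-2 plasmids per well of a 24-well plate, along with the reporters. Calculate induction = (firefly/Renilla with matriptase) ÷ (firefly/Renilla without matriptase), keeping the prostasin condition identical. Wildtype and R614Q should rise, while S805A matriptase and S238A prostasin controls stay near background.

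Anchorage remains a probable explanation, because the contrast rests on one overexpressed mutant and the formats also differ in dose and duration.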